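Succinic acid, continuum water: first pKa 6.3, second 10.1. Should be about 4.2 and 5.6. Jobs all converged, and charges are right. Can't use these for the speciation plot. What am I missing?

Most likely you are missing hydrogen bonds to water. A continuum undersolvates carboxylates, especially the dianion, so both values rise and the second suffers more. Try SMD with diffuse functions and two or three waters per carboxyl group, keeping the count equal across states, then calibrate each step against glutaric acid.

Also inspect the monoanion. A folded, internally hydrogen-bonded structure can be overstabilized and widen the gap, so include extended conformers. Check that your aqueous proton free energy is about -270.3 kcal/mol, including the standard-state correction.

For the plot, use the experimental 4.21 and 5.64, labelled as such and corrected for your ionic strength. Even a good calculation can miss by half a unit, which would visibly distort the curves.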